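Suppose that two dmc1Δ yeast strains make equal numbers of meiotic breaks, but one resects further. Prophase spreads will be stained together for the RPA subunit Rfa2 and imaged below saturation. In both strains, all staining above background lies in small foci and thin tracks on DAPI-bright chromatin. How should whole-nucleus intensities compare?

A total is standing in for one component, which gives an overestimate whenever something else contributes appreciably. In meiotic spreads, that contributor can be large RPA clumps in DAPI-poor regions. They become more frequent with reduced Red1 and arise even in resection-defective rad50S cells. Where they occur, they call for separate scoring, a rad50S control and a physical assay of resection.

In this case, however, the chromosomal foci and tracks account for all the staining. There are no clumps to swell the sum, and excluding them would remove nothing.

Expect the strain with longer tracts to be brighter, because it offers RPA more single-stranded DNA. Outline each nucleus, subtract background and compare the totals across independent cultures in the ordinary way.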